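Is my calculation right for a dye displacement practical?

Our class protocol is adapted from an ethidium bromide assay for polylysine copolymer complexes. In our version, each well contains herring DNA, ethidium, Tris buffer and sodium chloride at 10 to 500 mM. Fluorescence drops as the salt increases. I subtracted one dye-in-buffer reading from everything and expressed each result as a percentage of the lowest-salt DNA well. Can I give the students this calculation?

One background reading serves a whole titration as long as the titrant leaves the free dye's brightness alone. That fails with some polymers. PNIPAm-PEG-polylysine can dim ethidium by something like a quarter, hiding accessible DNA unless each concentration has its own polymer-plus-dye blank.

Your wells contain no polymer, and sodium chloride at these levels does not appreciably quench free ethidium. Salt weakens the dye's binding to DNA, which is the effect you are measuring. Go ahead with 100 × (sample − dye alone)/(lowest-salt DNA − dye alone).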